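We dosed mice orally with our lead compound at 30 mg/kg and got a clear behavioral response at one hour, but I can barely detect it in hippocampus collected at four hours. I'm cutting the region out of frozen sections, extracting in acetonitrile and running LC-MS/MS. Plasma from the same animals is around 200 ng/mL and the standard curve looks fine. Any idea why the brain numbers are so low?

My best bet is too little tissue in the extract. A 2 mm² piece of a 20 µm section weighs about 40 µg, so in 100 µL, even brain matching your plasma gives only 0.08 ng/mL. Compare your numbers with your quantification limit, then pool sections or homogenize a whole hippocampus.

Timing comes next, since levels may have fallen substantially by four hours. Collect brain and plasma at one hour, ideally perfusing with saline first.

To check for poor recovery or ion suppression, spike blank brain before and after extraction and compare with solvent. Homogenizing in water before adding acetonitrile helps recovery, and phospholipid removal reduces suppression. Spikes won't reveal any drug lost while handling sections or left bound in them, so also compare pooled sections from one hippocampus with a homogenate of the same mouse's other one.

If bulk brain is still low at one hour, suspect poor penetration or efflux, and consider an active metabolite or peripheral effect.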